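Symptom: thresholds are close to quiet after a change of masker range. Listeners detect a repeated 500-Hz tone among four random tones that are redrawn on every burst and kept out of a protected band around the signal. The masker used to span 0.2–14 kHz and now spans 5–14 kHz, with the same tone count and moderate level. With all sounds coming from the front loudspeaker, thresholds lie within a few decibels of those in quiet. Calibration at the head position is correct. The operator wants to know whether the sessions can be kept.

Keep the sessions, and report that this masker produces little masking.

A change of range needs extra care when a few random tones are confined to about three octaves around the signal. Listeners can then lose the ability to hear the signal as a separate sound, and thresholds may rise by roughly 20 dB even though the protected band is unchanged. A calculation based on tones per octave predicts only a few decibels, so that situation calls for higher staircase limits and a reference measurement with tones close to the signal.

Here, the lowest possible masker frequency is 5 kHz, more than three octaves above the 500-Hz signal. The change has removed all of the signal's neighbors. Very little masker energy reaches its auditory filter, and the remaining tones are easy to tell apart from it. Thresholds near quiet are the expected result.

Subtract each listener's quiet threshold from the masked threshold and summarize as usual. Leave the staircase settings alone. No extra allowance or additional condition is needed.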